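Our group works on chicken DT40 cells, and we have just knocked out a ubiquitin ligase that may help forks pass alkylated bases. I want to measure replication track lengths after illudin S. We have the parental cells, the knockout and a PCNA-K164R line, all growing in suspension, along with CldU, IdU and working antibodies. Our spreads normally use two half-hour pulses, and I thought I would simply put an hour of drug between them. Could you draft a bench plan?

The main thing to add is a drug-free interval before IdU. Illudin S is thought to need reduction inside the cell before it attacks DNA, and its effect on forks grows for hours after you remove it. If you label at once, a defective knockout can pass for normal.

Plan on about three hours. That figure rests on limited work in human fibroblasts, with slow adduct formation inferred rather than measured. Chicken cells may activate the drug at another rate, so begin with a pilot.

1. Set up parental and PCNA-K164R cultures for intervals of zero, one and three hours, each with a matching vehicle culture.
2. Pulse with 25 µM CldU for 30 minutes before any drug is present. Pellet the cells and wash in warm medium.
3. Expose them to 50 ng/ml illudin S, or vehicle, for one hour.
4. Wash, resuspend in plain growth medium, and return them to the incubator for the assigned interval.
5. Pulse with 250 µM IdU for 30 minutes. Wash in cold PBS, harvest and spread.
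6. Measure the colors as separate populations, and calculate median IdU length over median CldU length for each culture.
7. Select the shortest interval that clearly distinguishes PCNA-K164R from parental cells. Use it to run all three lines, with vehicle controls for each.

Do not shorten the wait to keep the colors touching. Forks travel, terminate and initiate while no label is present, so even close neighbors may be unrelated, and the population ratio needs no pairing.

Check that vehicle values are close to one. Treated parental cells may barely change, making PCNA-K164R your evidence of drug activity. Be wary of much longer intervals, since fork collapse may begin to contribute. With those controls in order, a knockout ratio reproducibly below the parental value supports a role for your ligase in damage tolerance.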